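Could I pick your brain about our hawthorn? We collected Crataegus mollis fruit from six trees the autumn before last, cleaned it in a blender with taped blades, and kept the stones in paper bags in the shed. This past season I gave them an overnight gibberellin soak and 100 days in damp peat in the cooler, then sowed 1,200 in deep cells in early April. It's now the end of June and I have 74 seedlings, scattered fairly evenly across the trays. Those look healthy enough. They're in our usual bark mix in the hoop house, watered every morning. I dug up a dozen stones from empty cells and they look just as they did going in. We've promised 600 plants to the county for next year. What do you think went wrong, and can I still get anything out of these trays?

Most likely they're still dormant. Hawthorn's thick stone needs a warm, moist spell before chilling works, and gibberellin can't replace that. Empty seed is the other possibility, so crack 30 stones in a vise and look for firm, white kernels.

If most are sound, keep the trays. Pot up the 74, leave the rest moist and shaded through summer, then overwinter them unheated, screened against mice, or give them four months at 2 to 4 °C. The main flush should come next spring.

You need nearly half the remainder to grow, so warn the county and reserve bought liners now, especially if under 70% are sound. For backup, collect this autumn and give three to four months moist at 20 to 25 °C, then four cold.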